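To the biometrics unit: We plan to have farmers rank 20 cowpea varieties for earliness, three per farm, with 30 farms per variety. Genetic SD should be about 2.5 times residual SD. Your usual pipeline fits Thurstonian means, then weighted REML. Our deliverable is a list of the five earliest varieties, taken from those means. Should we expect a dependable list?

With differences this large, some entries will hardly ever be beaten, leaving their distance from the rest very uncertain. Weighting by precision nearly erases such extremes and narrows the apparent spread. At your ratio and replication, the genetic SD from REML may well be too low.

For that to mislead you, however, your decision would have to use the spread. Your list uses only the order, taken before any weighting, and order stays well estimated even when distances don't. A variety that always comes first has no finite mean, but plainly belongs at the early end.

So yes, expect a dependable list, with the ordinary possibility of a close call for fifth place. Keep your 30 farms per variety, and we'll run the pipeline as usual.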